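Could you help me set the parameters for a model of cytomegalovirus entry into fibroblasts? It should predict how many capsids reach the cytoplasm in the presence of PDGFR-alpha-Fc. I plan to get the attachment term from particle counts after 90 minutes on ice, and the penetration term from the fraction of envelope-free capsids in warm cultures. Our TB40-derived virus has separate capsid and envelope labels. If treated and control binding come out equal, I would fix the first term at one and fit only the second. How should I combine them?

Your two terms would come from different temperatures, and the model is meant to describe warm cells. At 37°C this decoy halves the particles retained by fibroblasts. Fixing the first term at one would therefore overestimate capsid delivery about twofold. Its apparent lack of effect on ice rests on thin evidence from unmatched conditions.

Take both terms from the same warm cells, and use matched cold wells to decide what the first term represents.

1. Split one stock and preincubate it for two hours with decoy, buffer or an inactive control protein. Keep the virus dose and staining the same throughout.
2. Add it to cells for 20 minutes at 37°C. Wash and fix one set immediately.
3. In a second warm set, replace the inoculum with medium containing the same treatment, and fix 100 minutes later.
4. In parallel, bind for 20 and for 90 minutes on ice, then wash and fix.
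5. Count all particles per cell in every set. In the chased set, also score the fraction of capsids that lack envelope signal.
6. From the chased set, calculate relative delivery as (treated count / control count) × (treated penetrated fraction / control penetrated fraction). Expect roughly one half times one quarter, or one eighth.

Then let the other wells set the structure of the model. If the count is down immediately and only in the warm, put the effect in the attachment term and leave the cold data out of the fit. If it is down on ice at 20 minutes but not 90, let the decoy slow binding, and use the shorter cold exposure in future. If no arm shows a deficit in your hands, keep your usual assay and a term of one. If the count falls only after the chase, leave attachment unchanged and add a term for detachment or degradation of bound particles.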